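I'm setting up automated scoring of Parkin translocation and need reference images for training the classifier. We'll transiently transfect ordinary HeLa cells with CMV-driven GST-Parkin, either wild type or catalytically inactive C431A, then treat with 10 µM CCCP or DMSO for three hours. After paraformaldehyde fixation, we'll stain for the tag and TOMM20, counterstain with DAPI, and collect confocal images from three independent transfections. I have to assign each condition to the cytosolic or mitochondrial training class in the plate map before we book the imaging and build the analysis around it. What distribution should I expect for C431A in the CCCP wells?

The usual expectation is that C431A stays largely cytosolic. PINK1 phosphorylates ubiquitin on depolarized mitochondria, Parkin binds it, and Parkin's ligase activity then supplies more ubiquitin to phosphorylate. Without the catalytic cysteine, that amplification is lost and visible recruitment is poor.

Could your mutant reach mitochondria anyway? Endogenous Parkin could supply the missing activity, but HeLa cells have essentially none. Insufficient treatment is also an unlikely complication, since three hours in 10 µM CCCP is ample for PINK1 accumulation. That leaves the initial binding step. C431A retains its phosphoubiquitin binding site, and PINK1 can phosphorylate ubiquitin placed on the outer membrane by other ligases.

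This is where your tag matters. GST dimerizes, so each complex carries two Parkin molecules, whereas the familiar expectation rests on essentially monomeric constructs. A dimer could grip neighboring phosphoubiquitins and stay bound much longer, reducing its need for amplification. A bulky N-terminal fusion may also loosen autoinhibition and favor binding. Against that, dimerization creates no new docking sites, and CMV expression could leave enough free protein to hide the bound pool. Still, three hours gives phosphoubiquitin considerable time to build up, and even partial enrichment would contaminate a cytosolic training class.

On balance, I lean toward C431A showing mitochondrial enrichment after CCCP, probably weaker than wild type and over a diffuse background. That is an inference from the construct, and I put it only a little above even odds, which is too uncertain for either training label.

Assign both DMSO conditions to cytosolic and wild type with CCCP to mitochondrial. Book the imaging, but mark C431A with CCCP as held out from training, and score those cells blind against TOMM20 in the first transfection before giving them a class.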